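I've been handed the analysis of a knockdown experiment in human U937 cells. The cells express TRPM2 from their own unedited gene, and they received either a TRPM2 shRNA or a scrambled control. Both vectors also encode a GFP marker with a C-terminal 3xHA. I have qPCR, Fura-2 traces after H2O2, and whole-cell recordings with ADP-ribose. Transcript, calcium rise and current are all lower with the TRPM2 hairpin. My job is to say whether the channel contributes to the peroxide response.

I should analyze this as a standard knockdown and keep the vectors as they are. The 3xHA would matter if it were joined to the C-terminus of human TRPM2 itself. In that position it wipes out most of the peroxide response and much of the ADP-ribose current while allowing surface expression, and I would want a stop right after the first repeat. My repeats are on GFP, in both groups. The channel comes from the unedited gene and has its natural end.

I'll start by normalizing the transcript to stable reference genes. Next I'll calculate peak minus baseline Fura-2 ratio, using the same time window throughout, and average within each independent experiment. For the recordings, I'll confirm that pipette ADP-ribose and calcium matched between groups, then express peak current per unit capacitance.

If the reductions hold across experiments, I'll report that they support a contribution from TRPM2. I'll also ask for a second, independent hairpin, as I would for any knockdown, to check for off-target effects.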